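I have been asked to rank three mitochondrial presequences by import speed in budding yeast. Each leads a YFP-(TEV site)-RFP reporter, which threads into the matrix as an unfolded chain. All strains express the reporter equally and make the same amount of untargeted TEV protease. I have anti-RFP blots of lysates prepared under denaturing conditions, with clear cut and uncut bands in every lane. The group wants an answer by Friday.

The usual reading treats the cleaved fraction as k_cut/(k_cut + k_import), which fails if cutting continues after import. That is a risk in peroxisomes, where folded cargo can probably carry bound protease inside, and there I would image where the severed RFP ends up. My reporter unfolds to enter, however, so any bound protease gets left behind. The blots will do. I will divide cut signal by total signal in each lane, counting both precursor and matured full-length reporter as uncut, and rank the least cleaved construct fastest.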